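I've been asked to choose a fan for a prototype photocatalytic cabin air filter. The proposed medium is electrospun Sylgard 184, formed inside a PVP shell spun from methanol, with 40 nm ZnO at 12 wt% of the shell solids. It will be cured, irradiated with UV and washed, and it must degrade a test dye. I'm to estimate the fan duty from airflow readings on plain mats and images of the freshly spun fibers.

I can't size a fan from those inputs. That recipe finishes as a practically airtight film, presumably through pore narrowing or closure, even though the fresh fibers look fine. It also sheds much of its ZnO during washing.

First I need a medium that passes air. I'll spin with plain PVP, collect at 100 °C, cure there for 24 more hours, and give three 5 mL ethanol rinses. Each 6 cm mat then goes into 9.1 mL of 0.35 mg/mL ZnO in isopropanol for two hours under 365 nm light at 5 mW/cm². This order keeps more ZnO and largely preserves airflow in most mats.

I want that upper loading, nominally 14 wt%, for dye breakdown. It brings more variable airflow and under half the tensile strength of plain mats, so I'll allow for a support mesh.

I'll measure several fully washed, treated mats beside several plain ones across our working pressures, and test particle capture separately. The fan order waits until I have the treated mats' pressure and flow curves.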